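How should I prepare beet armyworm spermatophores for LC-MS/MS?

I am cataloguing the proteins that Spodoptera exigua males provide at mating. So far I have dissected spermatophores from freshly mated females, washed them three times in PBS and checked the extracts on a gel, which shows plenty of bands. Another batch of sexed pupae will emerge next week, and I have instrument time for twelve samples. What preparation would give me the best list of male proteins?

Separate each pair five minutes after coupling begins, and keep the male alive. He will go on to complete the spermatophore outside the female. Your present samples formed in her secretions, so even washed ones may add her proteins to your list. Subtracting everything found in virgin females would also discard proteins that both sexes make.

Pair virgins during the dark period, time the coupling, and ease them apart gently. Leave the male in a clean cup, collect the finished spermatophore with clean forceps, snap-freeze it promptly and extract with protease inhibitors. Completion time and success rate are not established, so practise on a few pairs. Note when growth stops, compare the bulb, neck and filling with freshly dissected specimens, and reject partial or damaged ones.

Allow semi-tryptic peptides in your search, because cleavage can occur even outside the female, which points to male proteases. The protein evidence for this approach covers just one protein, and purity is inferred. Save some runs for natural spermatophores and virgin reproductive tracts of both sexes.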